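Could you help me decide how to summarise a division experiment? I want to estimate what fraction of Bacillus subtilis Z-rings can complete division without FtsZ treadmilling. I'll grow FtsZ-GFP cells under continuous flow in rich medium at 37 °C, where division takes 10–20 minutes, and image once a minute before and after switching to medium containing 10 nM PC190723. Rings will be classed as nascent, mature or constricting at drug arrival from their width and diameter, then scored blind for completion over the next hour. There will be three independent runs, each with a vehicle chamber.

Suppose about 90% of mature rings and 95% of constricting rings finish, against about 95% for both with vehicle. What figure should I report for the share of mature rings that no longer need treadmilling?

The tempting calculation is 90/95, or about 95% of mature rings, but it holds only if treadmilling stops soon after the drug arrives. With division taking 10–20 minutes, even several minutes of continued movement could carry a mature ring into constriction.

The stated dose makes incomplete inhibition very likely. PC190723 inhibits B. subtilis growth at roughly 0.5–1 µg/mL, or about 1.5–3 µM, so 10 nM is more than a hundredfold lower. Continuous flow replenishes the compound but cannot raise its free concentration above that supplied. Tubing and any PDMS in the device can also take up this hydrophobic molecule, delaying and reducing delivery, although the dose would be inadequate even without such losses.

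The rings would therefore almost certainly keep treadmilling, and completion rates close to vehicle are just what an ineffective treatment would produce. Width and diameter measured once a minute do not establish that filaments have stopped. The nascent rings offer a useful check, since true arrest should largely prevent them from condensing and dividing, whereas at 10 nM they will probably finish normally.

No figure for treadmilling independence should be reported from these data. They show only that about 90% of mature rings finished in 10 nM PC190723. Check whether 10 µM was intended, and run at about that concentration with matched solvent, confirming by imaging every second or few seconds that filaments stop promptly at each ring stage. Then classify rings at the time of arrest and report mature-ring completion alongside, and divided by, its vehicle value.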